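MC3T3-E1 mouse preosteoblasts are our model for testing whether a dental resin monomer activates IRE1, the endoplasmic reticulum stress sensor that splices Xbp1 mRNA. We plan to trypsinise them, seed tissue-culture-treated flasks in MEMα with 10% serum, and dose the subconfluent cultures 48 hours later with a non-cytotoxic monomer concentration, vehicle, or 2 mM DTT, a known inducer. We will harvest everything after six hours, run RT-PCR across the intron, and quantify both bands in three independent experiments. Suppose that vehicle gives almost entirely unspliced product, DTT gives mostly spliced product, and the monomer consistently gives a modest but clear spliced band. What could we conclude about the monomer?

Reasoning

Removal of the 26-nucleotide intron from Xbp1 mRNA is a direct and specific product of IRE1 activity, so the main question is whether anything besides the monomer could have triggered it. Trypsinisation and reattachment can stress cells, and osteoblasts can engage IRE1 as they differentiate and secrete collagen. These cultures have had 48 hours to recover, however, and are subconfluent without an added differentiation stimulus. The vehicle flasks share that history, along with the solvent and dosing disturbance, and their almost entirely unspliced product shows that the background is low.

Could the PCR create a modest band? Spliced and unspliced strands can anneal into a heteroduplex that migrates slowly and distorts quantification, but it can only form if spliced product is already present. The shorter product might amplify slightly better, but that advantage applies to the vehicle too. Genomic DNA retains the intron and would add no spliced signal. These effects could shift our exact percentage, yet they would not create a consistent treatment difference.

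We might also worry that the monomer simply kills cells or lowers total Xbp1 RNA. The concentration is non-cytotoxic, and both forms are measured in the same reaction, so unequal RNA input largely cancels. A clear spliced band in three independent experiments is hard to attribute to either.

DTT differs from the monomer in chemistry and speed, since it directly disrupts disulphide formation throughout the endoplasmic reticulum. Its stronger response shows that the cells and assay work, and sets no threshold that the monomer must reach. With one harvest, a modest band could represent either a steady weak response or part of a larger transient one, but both involve activation.

The straightforward reading holds, and we could be quite sure of it. At this non-cytotoxic concentration, the monomer activates IRE1-mediated Xbp1 splicing in MC3T3-E1 cells, to a modest degree at six hours.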